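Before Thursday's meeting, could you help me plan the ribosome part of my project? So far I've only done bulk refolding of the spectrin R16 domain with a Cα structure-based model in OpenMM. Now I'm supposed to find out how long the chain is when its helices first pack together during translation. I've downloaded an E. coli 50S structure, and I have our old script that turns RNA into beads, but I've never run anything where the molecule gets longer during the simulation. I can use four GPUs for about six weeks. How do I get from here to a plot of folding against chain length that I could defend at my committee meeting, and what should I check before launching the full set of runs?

You don't need a growing chain for this plot. I'd simulate separate stalled chains at fixed lengths, since R16 folds quickly relative to translation and this matches arrest peptide experiments.

1. In week one, convert the 50S to beads, checking that your script also handles proteins, especially uL4, uL22, uL23 and uL24. Keep everything within about 30 Å of the tunnel, plus 60 to 80 Å around the exit. Make these beads fixed and repulsive, and skip interactions among them.
2. Build R16 with a C-terminal linker that has no native contacts. Tether the last bead at the P site, thread the chain along the tunnel and minimize. Match the constructs in Nilsson and colleagues' 2017 spectrin study so you can compare with their force profile.
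3. In week two, pilot linkers of 20, 35 and 60 residues, using your bulk timestep, low friction (about 0.1/ps) and the temperature that reproduces experimental stability. Use the timings to budget production.
4. Before launching, check that no beads cross the wall, the shortest construct stays unfolded and the longest approaches bulk stability. Folded and unfolded starts should agree wherever the folded domain fits.
5. In weeks three to five, scan linker lengths in steps of five, then one or two through the transition, with five seeds each. Aim for at least 20 folding and unfolding events per length near the midpoint. If these are rare, use umbrella sampling on Q or replica exchange.
6. Keep week six for analysis and reruns. Plot packing probability against total length, bootstrapping over seeds. Count only interhelical contacts, separately for each helix pair, because total Q also rises with helix formation. Define packing beforehand, say half those contacts formed, and check how the midpoint shifts with that cutoff and the ribosome bead radius.

Growth is only worth adding if folding near the midpoint looks slower than elongation. You can then chain short simulations together, adding one bead between them. Leave time for the chain to diffuse outward, or beads can crowd in the tunnel and inflate Q, and check that a tenfold longer interval gives the same curve.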